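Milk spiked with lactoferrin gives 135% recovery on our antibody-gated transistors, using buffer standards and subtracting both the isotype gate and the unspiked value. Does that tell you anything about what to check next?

Yes, it points to a calibration problem, because those subtractions remove offsets but cannot correct a different slope in milk.

Check the arithmetic first. With a logarithmic response, convert the spiked and unspiked signals to concentrations separately, then subtract. Both must fall within the standards, and cow's milk already contains roughly 0.1 mg/mL lactoferrin.

Next, put the same spike into buffer and into milk at your usual dilution and a further tenfold dilution. If buffer also gives 135%, suspect the spike stock or chip sensitivity. If only milk reads high and dilution helps, it is a matrix effect. Look at the raw isotype signal too, since unequal fouling can distort the subtraction. Even proteins that rinse away may shift a blocked control's potential, and a shift opposite to the binding response inflates the difference.

For a matrix effect, dilute until recovery is within 80 to 120%, and rinse and read in the standards' buffer. If that fails, use standard addition with three or four levels within a range where the response is linear in concentration.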